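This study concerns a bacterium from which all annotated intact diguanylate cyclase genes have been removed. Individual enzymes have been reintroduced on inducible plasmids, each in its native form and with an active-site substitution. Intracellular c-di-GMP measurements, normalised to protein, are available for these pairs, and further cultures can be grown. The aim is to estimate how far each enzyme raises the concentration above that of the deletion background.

The baseline will be measured in the deletion strain carrying empty vector. Inactive variants cannot supply it, because their expression can make a near-wild-type pool undetectable and inflate the apparent rise. This behaviour is not established across strains or laboratories, so we will check it directly.

We will regrow all pairs beside that control and wild type with empty vector, under identical induction and selection, and harvest at one growth phase. The primary estimate will be active minus baseline. Inactive minus baseline will measure the dead protein's effect, while active minus inactive will test dependence on catalysis. Nondetects will be reported as upper bounds at the stated detection limit.

A measurable baseline will prompt a search for pseudogenes that retain catalytic domains downstream of stops or frameshifts. Candidates will be expressed and compared with empty vector and versions lacking the domain. Positive candidates will then be deleted, and each resulting strain compared with its immediate parent. A riboswitch reporter will provide an independent check across times and conditions.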